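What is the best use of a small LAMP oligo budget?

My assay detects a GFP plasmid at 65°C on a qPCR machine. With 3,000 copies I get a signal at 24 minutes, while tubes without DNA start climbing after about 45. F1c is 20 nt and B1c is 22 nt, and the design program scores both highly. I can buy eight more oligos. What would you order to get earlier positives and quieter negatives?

Buy four FIP/BIP pairs with progressively shorter stems. Design programs favor a Tm near 65°C, yet these fold-back segments often work better well below that. Delete 5′ bases from both F1c and B1c, aiming for about 17 nt/57°C, 15-16 nt/52°C, 14 nt/47°C and 12 nt/40°C, with Tm calculated on the stem only. Preserve F2, B2 and your other primers.

Watch replicate positives and negatives for 90 minutes, judge background by each pair's worst negative, and let speed decide among the cleanest. These targets are provisional, so verify the winner with about 20 negatives and a dilution series.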